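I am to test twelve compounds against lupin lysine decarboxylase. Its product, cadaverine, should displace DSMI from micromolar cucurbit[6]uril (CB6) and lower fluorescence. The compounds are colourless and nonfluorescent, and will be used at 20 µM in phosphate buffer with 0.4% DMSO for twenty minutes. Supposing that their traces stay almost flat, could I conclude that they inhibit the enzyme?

The obvious worry is that the compounds might absorb or emit at the dye's wavelengths, but being colourless and nonfluorescent rules that out.

What bothers me more is a background component that dwarfs the reagents and never varies. At that ratio, a normally trivial attraction can crowd out the intended partner. I remember that ammonium acetate, the standard buffer for native mass spectrometry, slows enzymatic assembly of iron-sulfur clusters while the spectra look fine, possibly because acetate competes for iron or a substrate site.

My counterpart is 56 mM DMSO, and the vulnerable partnership is between dye and host. If little dye is bound to begin with, cadaverine has little to displace. A fully active enzyme could then give a flat trace, and I would credit inhibition that never occurred.

In the ornithine decarboxylase version of this assay, DMSO competes with DSMI for CB6, halving the signal near 0.056% and largely abolishing the window at 0.5%, matched vehicle or not. I expect similar trouble, but my buffer needs its own limit. I'll titrate DMSO from zero to 0.4%, with and without saturating cadaverine. Taking 0.005% as the provisional ceiling, I'll dilute aliquots of reporter-free reactions 80-fold into CB6/DSMI and check detection with standards. I'll claim inhibition only if compound samples stay bright while uninhibited ones dim.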